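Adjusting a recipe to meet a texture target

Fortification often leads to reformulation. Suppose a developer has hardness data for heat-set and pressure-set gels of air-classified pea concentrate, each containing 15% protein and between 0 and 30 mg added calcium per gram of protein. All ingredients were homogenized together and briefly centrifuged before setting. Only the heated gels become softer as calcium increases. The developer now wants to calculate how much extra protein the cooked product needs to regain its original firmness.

Compression hardness depends on both the protein network and the flaws within it. Calcium can weakly gel a concentrated suspension, preventing air from escaping during a brief spin. Heating then joins the bubbles into voids, while pressure reduces their size. A protein allowance calculated from hardness alone may therefore be compensating for holes, and a thicker mixture may hold air even more readily. Establish the cause before calculating the allowance.

First, measure each unset suspension's loss tangent, the loss modulus G″ divided by the storage modulus G′. Values below one warn of air retention.

Second, obtain G′ for each set gel. Prevent slip with a roughened plate, locate the linear region by strain sweep, and use one frequency, such as 1 rad/s. Voids usually influence this measurement less than they influence fracture.

Third, compress matching cores twice for hardness and cohesiveness, the ratio of the second force area to the first. Photograph a cut surface from every formulation.

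Fourth, and most importantly, interpret these together. Declining hardness and cohesiveness with stable G′ and growing voids implicate defects. Declining hardness and G′ in visibly solid gels are consistent with network weakening. Increases in both support reinforcement.

Fifth, where voids differ, degas a calcium-free suspension, gently remix any sediment, and stir in the calcium slowly. Confirm that voids diminish and measure hardness again. This control has not been validated, and coarse aggregation could account for some softness.

Sixth, record pH and expelled liquid. Calcium chloride acidifies the mixture, so isolating calcium's effect requires a pH-matched control. Losing a mass fraction s concentrates protein from c to at most c/(1 − s). A pressure-set gel that loses a tenth of its mass could thus contain nearly 17% protein.

Finally, if a hardness deficit remains, prepare several protein levels with the procedure that leaves the fewest voids, inspect their interiors, and interpolate to the target.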